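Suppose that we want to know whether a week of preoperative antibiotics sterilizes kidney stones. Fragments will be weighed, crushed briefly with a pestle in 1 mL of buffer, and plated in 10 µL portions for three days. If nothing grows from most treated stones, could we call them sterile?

The test samples a liquid, but its target lives within a solid. Anything behind a barrier tends to look absent. In living mouse kidneys, for example, dye injected beneath the capsule leaves collecting ducts looking unresponsive, probably because it scarcely reaches them.

Here, survivors probably stay inside coarse chips. Since each plate receives only 1% of the suspension, a depleted population could vanish, flattering the treatment.

We could not claim sterility. Near the plating limit, homogenization can decide whether a stone tests positive, and one brief bead beating appears to recover more than it destroys. Beat with metal beads in 1 mL of buffer for 15 seconds at about 8,000 rpm, and report blank plates as less than 100 CFU/mL recovered under these conditions.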